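A sheet of stem-cell-derived heart muscle that conducts unevenly looks diseased, but it may simply have been moved too late. For unknown reasons, unpurified cells replated after about three weeks tend to connect poorly, even after ten days of recovery. The practical answer is to move them early, on a fixed day.

More generally, a respectable rest period need not return living material to a common starting point.

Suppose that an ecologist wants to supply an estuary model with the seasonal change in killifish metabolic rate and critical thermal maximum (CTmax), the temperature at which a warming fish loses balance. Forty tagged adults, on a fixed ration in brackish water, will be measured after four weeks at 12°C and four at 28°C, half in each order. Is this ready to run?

The plan trusts one fixed interval to erase two different pasts. Where a physiological state outlasts that interval, the measurement records the schedule along with the treatment. The earlier temperature corresponds to the cells' replating age, and acclimation to their recovery, although no shared mechanism is implied. Fish arriving from warm water would make the seasonal change look too small for CTmax and too large for metabolism.

Those directions are particular to killifish. After four weeks at 12°C, fish previously kept and tested warm have a CTmax about 1°C higher, and a lower metabolic rate, probably through slow acclimation, lasting heat hardening or both. Earlier cold has no detectable effect on warm readings, so averaging the orders only halves the bias.

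The schedule therefore needs changing. Run every fish cold first, with constant-temperature controls for time and retesting. Alternatively, keep both orders but allow six to eight weeks after cooling. That allowance is unproven, so check for a plateau in spare fish with matching histories, and estimate the order effect separately at each temperature before giving the modeller any averages.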